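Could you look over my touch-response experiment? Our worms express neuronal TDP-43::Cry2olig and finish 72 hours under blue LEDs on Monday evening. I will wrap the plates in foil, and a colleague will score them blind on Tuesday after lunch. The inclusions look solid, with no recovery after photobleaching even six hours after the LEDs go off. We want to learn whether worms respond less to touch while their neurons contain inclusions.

A short bleaching trace says almost nothing about loss over hours. Inclusions like yours can be immobile at six hours and dissolve by about twelve, so your colleague may well score worms whose signal is largely nuclear again.

Move the illumination so that it ends just before Tuesday's session, and complete scoring within six hours. Have siblings imaged during the session.

Before allowing any longer delay, measure the lifetime. Half a day is a rough figure from one model, and labs disagree. Mount different worms at 0, 1, 6, 12, 16 and 24 dark hours, since imaging can restart clustering, and process Cry2olig-only animals in parallel. Count inclusions over 20 micrometers of neurite, subtract the mean for age-matched unlit worms, and divide by that same difference at time zero. Book assays where this ratio stays close to one.

For touch scoring, include unlit fusion worms and lit Cry2olig-only worms. Keep a Monday group only if you also want to study recovery, remembering that damage can outlast the inclusions.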